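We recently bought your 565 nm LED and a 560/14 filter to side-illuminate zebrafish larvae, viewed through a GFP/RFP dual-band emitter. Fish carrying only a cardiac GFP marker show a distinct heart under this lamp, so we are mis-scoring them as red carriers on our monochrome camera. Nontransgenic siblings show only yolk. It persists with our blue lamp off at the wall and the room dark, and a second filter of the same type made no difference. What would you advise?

You are most likely seeing real GFP fluorescence. Phosphor-converted 565 nm LEDs also emit near 425 nm, where a 560/14 may block poorly, so a second one would leak too. This violet light excites GFP, and your dual-band emitter passes the resulting green light. The LED's blue-green output can also get through if it strikes the filter obliquely.

1. Add a 450 nm longpass to the lamp, keeping the 560/14. If the GFP heart fades far more than a true red signal, that confirms the violet leak.
2. Alternatively, put a red-only emitter, around 590 to 650 nm, in the camera path. This is the most dependable fix, and the GFP heart should disappear.
3. Collimate the LED, mount the 560/14 square to the beam before any focusing lens, and seal gaps around its rim.
4. If the heart persists, add 550 nm longpass colored glass to the lamp, since its cutoff barely changes with angle.

Before rescoring, compare known GFP-only and red carrier larvae at one fixed exposure.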